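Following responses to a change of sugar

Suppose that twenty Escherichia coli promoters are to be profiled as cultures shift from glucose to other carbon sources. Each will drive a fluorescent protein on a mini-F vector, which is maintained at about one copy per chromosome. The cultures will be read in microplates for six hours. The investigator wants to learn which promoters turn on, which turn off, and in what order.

Begin with mNeonGreen fused to the ASV degradation tag, and test it before cloning the whole panel. In Salmonella, this slower tag preserves over half the brightness and gives a half-life of around an hour.

Faster tags are tempting because they perform well on multicopy plasmids. However, in at least one Salmonella strain, AAV and LVA abolish detectable plate reader signal from a single chromosomal copy, however well the plasmid version performs and even with a strong promoter. An active promoter then looks silent. Whether this extends to mini-F vectors in E. coli is unknown, and laboratories disagree in their results, so a local test is needed.

Put untagged, ASV and AAV versions behind a representative promoter on the mini-F vector. Read three independent cultures of each alongside nonfluorescent cells, making sure that the untagged version is plainly visible. Then block translation and follow the tagged-to-untagged ratio every 10 minutes for three hours.

Adopt AAV only if it is clearly detectable and its speed is useful. Otherwise, build the panel with ASV once it proves visible and fast enough.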